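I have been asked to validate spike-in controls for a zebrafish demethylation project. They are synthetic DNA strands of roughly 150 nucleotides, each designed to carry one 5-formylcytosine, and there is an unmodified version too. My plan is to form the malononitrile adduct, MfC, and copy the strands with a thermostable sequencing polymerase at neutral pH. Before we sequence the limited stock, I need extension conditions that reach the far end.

My first instinct is to add dATP, since MfC is supposed to read as T. But Thermo Sequenase, on short templates at pH 7.0, puts in G as well as A, and it is the A that makes it pause. Tilting the pool towards G eases that. My bet is that our enzyme will behave similarly on these longer strands, and finding out takes only four tubes.

I'll extend the adducted and unmodified versions without terminators, each in two mixes. One gets 75 µM of every dNTP. The other gets 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. On the gel I'll look for a stop unique to the adducted strand and divide its intensity by that of the full-length product. I don't expect it to vanish.

If it stays strong, I'd have a go at a dATP:dGTP ratio below 1:4, but only after mass spectrometry shows an inserted A in the stalled product. If equal dNTPs give no adduct-specific stop, I'll keep them. Otherwise I'll adopt the G-rich mix provided the relative stall shrinks.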